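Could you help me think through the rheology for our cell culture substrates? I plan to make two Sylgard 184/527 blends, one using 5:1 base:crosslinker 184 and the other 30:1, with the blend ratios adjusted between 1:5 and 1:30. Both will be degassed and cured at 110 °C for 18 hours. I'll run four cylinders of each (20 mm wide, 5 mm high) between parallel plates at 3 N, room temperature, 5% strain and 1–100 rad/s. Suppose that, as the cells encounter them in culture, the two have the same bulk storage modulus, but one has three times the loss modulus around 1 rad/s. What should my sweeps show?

Your sweeps should show nearly overlapping storage moduli around 1 rad/s, with one blend's loss modulus, and therefore its tan δ, about three times the other's. The more dissipative one will probably be the blend made with 30:1 Sylgard 184, since less crosslinker leaves more dangling and free chains.

Measuring at room temperature could mislead you if warming to 37 °C crossed a transition or restarted curing. Silicone is far above its glass transition, near −120 °C, and its melting range, near −40 °C, at both temperatures. After 18 hours at 110 °C, further curing should be negligible. Rubber elasticity scales approximately with absolute temperature, so warming changes the storage modulus by only about 5%. Relaxation also speeds up modestly, lowering the loss modulus at a given frequency by perhaps 10–20% as a rough estimate. Both blends share the same backbone and shift in much the same way, so a threefold contrast will survive, and room-temperature sweeps are suitable for this comparison.

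Across the sweep, expect the storage modulus to be fairly flat at the low end and to climb gently, while the loss modulus rises more steeply. A strain of 5% is normally within the linear range for these materials. Toward 100 rad/s, the lossier blend may become somewhat stiffer and the loss ratio may change, so quote the match and the threefold difference at 1 rad/s, with the spread across your four cylinders.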